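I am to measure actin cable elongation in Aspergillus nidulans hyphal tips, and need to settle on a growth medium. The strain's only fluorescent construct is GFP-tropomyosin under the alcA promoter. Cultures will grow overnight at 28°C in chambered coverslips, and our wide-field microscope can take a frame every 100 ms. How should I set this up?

The obvious worry is that cables will outrun the camera, but ten frames a second is ample for growth of about half a micrometre per second.

What gives me pause is that the label sits on the structure I'm timing, and the medium sets its dose. Such a label distorts a process when there is enough of it to interfere with the cell's own machinery. Lifeact reaches that point under alcA even on glycerol, slowing cables about sixfold, and needs turning down with 2% threonine plus 0.01% glucose.

My strain makes no Lifeact, though. For tropomyosin, glycerol gives expression matching the native level, and this is the very condition used as the reference for cable dynamics. I'll use ordinary minimal medium with 2% glycerol, film for 30–60 s, and divide length gained by elapsed time for cables that stay in focus.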